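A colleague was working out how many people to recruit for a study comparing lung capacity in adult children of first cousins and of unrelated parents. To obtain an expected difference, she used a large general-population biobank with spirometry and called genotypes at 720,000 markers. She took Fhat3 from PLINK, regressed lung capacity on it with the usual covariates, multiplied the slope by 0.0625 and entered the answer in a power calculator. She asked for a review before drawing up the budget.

The recruitment target is probably too high, because the expected difference is probably too small. Fhat3, or F_UNI, responds to chance homozygosity at common SNPs, which says little about the rare recessive variants that seem to underlie inbreeding depression. F_ROH, the portion of the genome in long runs of homozygosity, captures those variants because the runs are identical by descent.

Expect the Fhat3 slope to be about var(F_ROH)/var(F_UNI) times the F_ROH slope. An outbred biobank is especially vulnerable, regardless of size. Since required recruitment varies with the inverse square of the difference, a halved slope would quadruple the target.

Please redo the calculation in this order.

1. Take autosomal calls for each ancestry and array separately, without imputation or linkage pruning. Apply `--maf 0.05 --geno 0.03 --mind 0.03`.
2. Find runs with `--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`. These settings are validated for human array calls.
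3. Convert individual totals to F_ROH by dividing kilobases by 3,000,000.
4. Model lung capacity on F_ROH, age, sex and ten or more principal components.
5. Test the reasoning, since the literature is divided. See whether the variance ratio predicts your original slope and whether F_ROH dominates a model containing both coefficients.
6. Enter 1.5–5 Mb runs, longer runs and remaining homozygosity (roughly the `--het` coefficient minus F_ROH) together. The first two slopes should agree and the third should be small. A signal only in longer runs could be social in origin.
7. Inspect F_ROH bins for linearity before extrapolating. Probe confounding with religiosity, education (itself possibly affected) and, if siblings are plentiful, within-family comparisons.
8. Set the difference d to 0.0625 times the slope. For 80% power at a two-sided 5% level, recruit about 16 × (residual SD/d)² per group.

Repeat the last step across the slope's confidence interval, which may be wide, before settling the budget.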